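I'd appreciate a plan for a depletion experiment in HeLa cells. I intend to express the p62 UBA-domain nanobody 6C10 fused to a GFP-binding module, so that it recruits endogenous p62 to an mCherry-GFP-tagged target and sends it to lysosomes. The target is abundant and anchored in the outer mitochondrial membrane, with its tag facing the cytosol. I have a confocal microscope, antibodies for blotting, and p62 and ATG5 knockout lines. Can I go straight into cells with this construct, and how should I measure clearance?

Yes, you can go straight into cells.

The situation that calls for biochemistry first is a soluble target. 6C10 breaks up p62 oligomers, although its epitope is distant from the PB1 domain that builds them. Degraders made from it can fail on soluble cargo, probably for that reason, though blocked ubiquitin binding could also be responsible.

Your target is abundant and sits on the mitochondrial surface. The organelle provides a scaffold that partly substitutes for p62 oligomerization, and a degrader built from this nanobody can clear mitochondria. An assembly test would therefore not change your choice of construct.

1. Express the degrader in your tagged line. In parallel, express the GFP-binding module alone and leave another culture untreated. These controls show the background turnover and any effect of simply binding the tag.
2. Confirm expression of both constructs, and check that the target is on mitochondria at the start.
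3. Image all the cultures at 72 h with the same settings. Count red-only puncta per cell. GFP is quenched in acidic lysosomes while mCherry keeps fluorescing, so these puncta report delivery.
4. Blot matched samples for the full-length target, normalizing to a loading control that isn't mitochondrial. This tells you whether delivery is accompanied by protein loss. Blot for an untagged mitochondrial protein as well, since the organelle is cleared along with your target.
5. Introduce the same target and constructs into your p62 and ATG5 knockouts, and repeat both measurements. Clearance by the intended route should depend on both genes.
6. Repeat the experiment with independent cultures, comparing the degrader with its controls within each repeat.

Build the construct as designed. If red-only puncta rise and the target falls, and both changes disappear in the knockouts, conclude that it clears your target by p62-dependent autophagy.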